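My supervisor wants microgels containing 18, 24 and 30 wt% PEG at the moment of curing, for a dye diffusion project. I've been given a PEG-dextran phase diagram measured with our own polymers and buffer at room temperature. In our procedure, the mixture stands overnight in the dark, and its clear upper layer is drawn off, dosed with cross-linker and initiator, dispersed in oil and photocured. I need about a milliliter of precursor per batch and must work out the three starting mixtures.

Can I take the concentrations straight from the tie-lines? That goes wrong when both aqueous phases are vortexed together and cured at once. Mixing then seems to partly homogenize them, and pellet content follows overall PEG. Here the phases equilibrate overnight, and the upper one is removed before any droplets form. There is no dextran-rich layer left to mix back in, so the ordinary endpoint reading is right.

My plan is as follows.

1. I'll allow for the additions. If cross-linker and initiator stocks make up 5% of the final precursor mass, I need upper phases at the targets divided by 0.95, or about 18.9, 25.3 and 31.6 wt% PEG.

2. I'll locate tie-lines with those PEG-rich endpoints, interpolating between measured lines where necessary.

3. On each line I'll pick a starting composition that gives a convenient amount of upper layer. By the lever rule, its mass fraction is (P − Pb)/(Pt − Pb), where P, Pt and Pb are the PEG concentrations overall, on top and at the bottom. Moving along the line changes how much I collect while leaving its composition the same.

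4. I'll scale each mixture to give about 1.3 g of upper phase. At a density near 1.0 g/mL, that lets me take what I need without approaching the interface.

5. I'll leave the tubes tightly capped overnight at the diagram's temperature, then look for two clear layers and a sharp boundary before pipetting.

6. I'll add the reagents by weight, disperse each precursor in oil and cure all three with the same light dose, keeping them covered against evaporation.

The labels will read 18, 24 and 30 wt% PEG at curing. Washing will let the particles swell, so if the diffusion analysis later needs swollen concentrations, I'll measure those separately. For the present request, the endpoints and the dilution correction are enough.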